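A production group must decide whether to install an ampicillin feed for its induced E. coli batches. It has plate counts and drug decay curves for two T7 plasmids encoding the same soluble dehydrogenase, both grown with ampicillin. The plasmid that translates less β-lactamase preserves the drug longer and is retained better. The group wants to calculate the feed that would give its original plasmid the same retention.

That calculation assumes that drug exposure caused the gain, so consider how the counts arise. Plasmid-free cells appear at division and can outgrow induced carriers. Ampicillin restrains them while it remains inhibitory, whereas a cheaper marker could help carriers at any time.

Define retention R as selective-agar colonies divided by plain-agar colonies, using plates that kill the host and fully recover both constructs. At a given time, the gain is

G = R(new) − R(original).

Let B be the gain without antibiotic and S the change in that gain when antibiotic is present. Then

G(with drug) = B + S.

The existing data supply one equation with two unknowns. Drug-free cultures supply B, giving

S = G(with drug) − G(without drug).

Therefore, grow both plasmids in both media, include uninduced controls, and plate at induction, every few hours, and overnight.

A clearly positive S supports exploring a matched feed. If S is near zero, lower burden is the likely but unproven cause, and copying the new plasmid's drug curve has no basis. Sustained dosing might still help, but needs its own test.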